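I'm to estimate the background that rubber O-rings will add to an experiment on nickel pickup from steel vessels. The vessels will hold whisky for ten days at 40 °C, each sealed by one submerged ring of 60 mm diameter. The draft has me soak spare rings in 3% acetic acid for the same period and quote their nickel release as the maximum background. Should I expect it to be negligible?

The word "maximum" bothers me, because it carries a measurement from one solvent over to another. What escapes from a blended material depends on its chemical form and on what surrounds it. A reputation for attacking metals doesn't guarantee that a liquid will extract every form of them.

So the acid reading could be negligible while the background in whisky isn't, and we'd attribute the rings' nickel to the steel. I know that a rubber can yield no quantifiable nickel in acid and tens of micrograms per litre in 50% ethanol. The evidence is thin and the mechanism unsettled, so for our rings in whisky this is only a suspicion.

It is enough to stop me calling acid the worst case. I'll put separate rings in acid and in 50% ethanol, at 2 mL per cm², for ten days at 40 °C, with blanks of each. The greater nickel value, scaled to the vessel's geometry, becomes my provisional background. If it rivals the expected signal, I'll measure rings in the whisky too.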